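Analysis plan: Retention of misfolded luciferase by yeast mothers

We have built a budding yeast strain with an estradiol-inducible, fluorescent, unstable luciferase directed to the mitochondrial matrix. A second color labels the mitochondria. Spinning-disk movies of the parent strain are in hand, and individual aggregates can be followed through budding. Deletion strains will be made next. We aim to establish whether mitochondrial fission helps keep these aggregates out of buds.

The primary comparison will be wild type against dnm1Δ fzo1Δ, which lacks fission while remaining tubular. The dnm1Δ single mutant will serve only as a morphology control, because its nets concentrate aggregates and can conceal or invert a retention defect, even after volume normalization. Residual clustering through the matrix will be examined in dnm1Δ mgm1Δ, whose matrix is believed to be discontinuous.

We will delete DNM1 first to preserve mitochondrial DNA. Double mutants will qualify only if ten-second imaging confirms tubules without fission.

After 90 minutes of induction, we will track aggregate number, mean distance from the centroid, and net or tubule location for at least 90 minutes. The endpoint is the proportion of buds inheriting any aggregate among 200 cells per strain, overall and by initial count. Clustering times will be compared with x²/(2D), using spacing x and diffusion coefficient D relative to the organelle.

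Slower clustering plus greater inheritance will support a role for remodeling. We will not attribute it to fission alone, since both double mutants lack fusion and Mgm1 also shapes cristae.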